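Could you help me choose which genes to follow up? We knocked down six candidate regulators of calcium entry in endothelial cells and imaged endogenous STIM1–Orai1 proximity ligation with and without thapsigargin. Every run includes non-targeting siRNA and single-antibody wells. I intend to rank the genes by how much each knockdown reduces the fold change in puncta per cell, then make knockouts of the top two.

Settle the readout before ranking anything. Store depletion can make puncta larger without making them more numerous. If your cells behave that way, a ranking by count could mostly reflect noise. Counts rise in some labs and stay flat in others, for untested reasons, so let your own controls decide.

1. Outline cells independently of the puncta and subtract background. Set one threshold per run from the single-antibody wells, confirming that unstimulated puncta survive.
2. Run Analyze Particles in Fiji with a minimum size to exclude noise. Leave out watershed, circularity filters and any tight maximum size, which split or discard enlarged puncta.
3. Record each cell's count, total area and integrated intensity. Where puncta are present, divide total area by count for mean spot area.
4. Using only the non-targeting wells, select the measure that most reproducibly separates treated from untreated cells.
5. Rank the knockdowns by how much they reduce that response across independent runs.

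Before making knockouts, confirm that the leaders survive modest threshold changes, and check them against calcium entry measurements.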